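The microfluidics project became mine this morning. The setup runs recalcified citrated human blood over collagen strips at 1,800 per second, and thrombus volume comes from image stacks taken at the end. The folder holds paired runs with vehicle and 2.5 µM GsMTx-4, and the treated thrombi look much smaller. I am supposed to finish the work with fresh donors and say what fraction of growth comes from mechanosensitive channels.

It is tempting to quote the drop from vehicle, but that could be too generous. This much GsMTx-4 also weakens P2X1 calcium responses by around 40%. P2X1 is opened by ATP, stays functional in blood thanks to ectonucleotidases, and helps thrombi grow. Some of the shrinkage may have nothing to do with force sensing. What I need most is to see what the peptide does once P2X1 is already fully blocked.

First I have to prove the block. I will load washed platelets with Fura-2, supply external calcium, and include 0.32 U/mL apyrase so the receptor does not desensitise. NF449 at 1 µM must wipe out the response to 10 µM α,β-methylene ATP. I will try our GsMTx-4 there too, as the 40% is only a rough guide.

Then I will divide each draw four ways with equal solvent: vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N), and the two together (NG). Thirty seconds with the peptide before perfusion should do.

My headline number for each donor is 100 × (1 − NG/N), the percentage lost with P2X1 out of action. Beside it goes 100 × (N − NG)/C, the same loss relative to untreated blood, and I must label both denominators. I cannot call the gap from the old estimate purely off-target, because the pathways may overlap and there is less thrombus left to inhibit after NF449.

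If NG falls below N, the peptide acts beyond P2X1. I would expect N to sit about a third below C, but that expectation applies to PPACK blood and ours is citrated. If they match, I will look for desensitised receptors or failed antagonist.

Finally, I will check shear dependence by confirming that GsMTx-4 spares stirred, collagen-induced aggregation. The write-up will say "P2X1-independent, GsMTx-4-sensitive component", since I have no genetic evidence for Piezo1.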